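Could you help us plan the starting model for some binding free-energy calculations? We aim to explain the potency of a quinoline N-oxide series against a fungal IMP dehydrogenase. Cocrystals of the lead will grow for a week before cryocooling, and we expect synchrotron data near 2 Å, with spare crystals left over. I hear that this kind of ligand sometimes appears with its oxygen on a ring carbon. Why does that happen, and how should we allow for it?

The cause is unsettled. X-rays could drive the change during collection, since radiation induces similar N-oxide rearrangements in other systems. The isomer might also form beforehand, perhaps through light reaching the stock or drop, and the protein might bind it preferentially. The change is seen at about 2 Å in the *Bacillus anthracis* enzyme, so yours is worth checking, and the check is the same for either cause.

Simply building the synthesized compound could feed your calculations an oxygen about 2.5 Å from its true position, with restraints keeping the geometry respectable. I would proceed as follows.

1. Above all, get an unbiased view. Take the waters out of the site and compute a difference map before adding the ligand. Once a ligand has been built, use a simulated-annealing omit map.
2. Establish the ring's orientation from its shape and substituents, and exclude a flipped fit.
3. Find the oxygen. Density joined to nitrogen supports the N-oxide, and density 1.2–1.4 Å from a neighboring carbon signals migration. A lack of density decides nothing.
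4. Where migration is plausible, refine both isomers by one protocol with separate dictionaries, setting N–O near 1.30 Å and the quinolone C=O near 1.24 Å. Compare local residual peaks, oxygen B-factors and hydrogen-bond partners. R-free is too blunt for this. If the isomers remain indistinguishable, keep the N-oxide and declare the uncertainty.
5. Should the oxygen have moved, you will still want the intact complex. Run washed, unexposed crystals against fresh stock by HPLC, because the isomers have the same intact mass. Finding the isomer shows that it forms without X-rays. Finding only N-oxide points toward the beam, making lower-dose collection the first thing to try.

Deposit the species your map supports, and identify both the added and the modeled compound. Keep any contacts made by a migrated oxygen out of your explanation of the N-oxides' potency.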